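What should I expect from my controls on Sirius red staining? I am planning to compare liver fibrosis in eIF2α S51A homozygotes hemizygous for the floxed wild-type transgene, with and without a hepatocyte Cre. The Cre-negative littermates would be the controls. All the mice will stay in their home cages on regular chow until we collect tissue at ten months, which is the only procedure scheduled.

Expect ordinary survival and little fibrosis in your controls. Rescued homozygotes become misleading under acute ER stress: despite looking healthy, they die within three days of 1 mg/kg intraperitoneal tunicamycin, so such experiments need heterozygous transgene carriers as controls. Your mice will be unchallenged and on regular chow. Under those conditions, this line's rescued homozygotes are adequate controls for survival and liver fibrosis for about a year, which covers your ten months. Go ahead with the Cre-negative littermates, and score the sections as usual.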